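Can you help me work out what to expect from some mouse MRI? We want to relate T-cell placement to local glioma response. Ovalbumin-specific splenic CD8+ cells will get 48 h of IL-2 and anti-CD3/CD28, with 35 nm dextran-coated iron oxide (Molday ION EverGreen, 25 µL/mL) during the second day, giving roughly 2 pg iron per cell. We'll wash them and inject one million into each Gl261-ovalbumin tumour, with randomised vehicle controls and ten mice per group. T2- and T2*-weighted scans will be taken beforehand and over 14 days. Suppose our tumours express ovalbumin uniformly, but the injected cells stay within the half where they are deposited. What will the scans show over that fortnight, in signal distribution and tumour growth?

Treated tumours differ from vehicle controls in receiving both T cells and iron, so the first question is whether the label weakens the therapy. Dextran-coated particles are largely sequestered in endosomes, and roughly 2 pg per cell is a modest load, generally compatible with viability, cytokine production and killing. Erasing the response would require losing much of the activity of a million activated, antigen-specific cells placed directly among their targets. That is unlikely at this loading.

A second difference affects measurement. Needle injury is shared between groups, but susceptibility blooming is not. Roughly 2 µg of iron will create a void larger than the deposit and could hide tumour margins, mimicking local shrinkage. This matters on T2*-weighted images, but much less on spin-echo T2 images, which should be used for volumes. Growth differences extending well beyond the void cannot be explained by blooming.

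The dark signal also becomes a less exact guide to living cells with time, because division dilutes the label and macrophages can retain iron from dead cells. This limits late cell counting, but the iron should still mark the treated region, which is what the placement comparison needs.

The scans should therefore show new, patchy hypointensity confined mainly to the injected half, strongest early and probably still visible at day 14, while the other half keeps its usual tumour signal. Killing requires cell contact, so uniform ovalbumin expression does not make the response uniform, and diffusing cytokines are unlikely to control the whole distant half. The injected region should stall or regress while the uncovered region keeps growing, producing an increasingly lopsided tumour. Total growth should be slower than in vehicle controls, but the likeliest outcome is partial control, with progression from the half that the T cells never reached.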